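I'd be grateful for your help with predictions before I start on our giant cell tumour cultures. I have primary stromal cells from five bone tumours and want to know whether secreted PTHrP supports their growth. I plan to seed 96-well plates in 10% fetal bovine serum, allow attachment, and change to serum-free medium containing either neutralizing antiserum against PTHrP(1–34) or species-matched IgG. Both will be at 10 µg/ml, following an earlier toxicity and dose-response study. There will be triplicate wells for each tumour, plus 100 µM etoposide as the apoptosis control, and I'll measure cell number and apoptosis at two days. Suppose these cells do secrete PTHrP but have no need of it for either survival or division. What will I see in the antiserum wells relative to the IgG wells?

If these cells have no need of PTHrP, neutralizing it removes nothing that sustains them, so any difference would have to come from something else the antiserum does.

I first wonder whether it could kill cells through off-target binding, complement or a preservative. That would require appreciable toxicity at the working concentration, and 10 µg/ml is an ordinary antibody dose that was chosen after toxicity and dose-response work. The medium supplies no complement, and an antibody against a secreted peptide has little reason to coat cells densely. Cross-reactivity isn't strictly excluded, but I have no reason to expect enough to change cell number.

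I also notice that antiserum may bring serum proteins that purified IgG lacks, which could support starved cells. If 10 µg/ml refers to IgG, I estimate roughly 0.1% serum, and considerably less if it refers to total protein. That might give a slight survival advantage, but probably little over two days in cells that attached in 10% serum. Serum withdrawal itself may slow division and raise baseline apoptosis, but it does so in both groups.

I therefore expect the antiserum and IgG wells to show essentially the same cell number and apoptosis within each tumour, even though baselines may differ among the five. Both should show limited growth and some background death, while etoposide should increase apoptosis and reduce cell number.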